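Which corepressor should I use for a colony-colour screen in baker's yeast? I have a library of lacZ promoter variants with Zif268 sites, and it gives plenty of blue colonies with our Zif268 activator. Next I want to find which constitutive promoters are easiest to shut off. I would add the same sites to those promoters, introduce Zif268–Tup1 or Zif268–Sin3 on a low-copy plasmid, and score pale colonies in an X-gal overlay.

A quick reading of those plates could blame poor transformation for missing colonies, when the repressor itself is stopping growth. Either Zif268 fusion can leave nothing to pick, even at low copy and moderate expression. The likely reason is silencing at stray genomic sites, which your thriving activator cannot reveal. Change the DNA-binding domain before building the library. Put tet operators in the promoters and use nuclear-targeted TetR–Tup1, which binds a longer site and represses without that growth defect. Support for this is limited, so first plate a small transformation beside an empty-vector control.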